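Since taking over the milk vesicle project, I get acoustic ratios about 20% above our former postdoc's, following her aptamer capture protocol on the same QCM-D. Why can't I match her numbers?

I'd check surface coverage first. For tethered vesicles, the acoustic ratio rises roughly 10% each time binding halves, so coverage alone would explain your gap if your frequency shifts are about a third of hers. The quickest test is to process her raw files and yours together, plotting ΔD/−Δf against −Δf at the same overtone.

1. If the curves overlap but yours stop earlier, it's coverage. Compare at a fixed frequency shift, or use ΔD/|Δf|^0.85 after checking that it stays flat during binding. Don't extrapolate to zero coverage, because the ratio keeps climbing and the intercept depends on the range fitted. To recover her loading, dose by particle count, since milk proteins distort protein assays, and try fresh aptamer.

2. If her files give higher numbers in your hands, it's the analysis. Match the overtone, frequency normalisation and time point, and zero both signals just before the vesicles enter. Including the stiff underlying layers would have lowered her ratio.

3. If your curve sits higher throughout, the vesicles probably differ. Larger particles generally give higher ratios, and milk source, storage, freezing and casein carryover all change what you capture. Compare DLS or NTA with her records. If yours are larger or broader, start from fresh milk, check the casein removal step and collect the same size exclusion fractions.

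4. If the sizes match but the offset remains, look at the capture layer. Sparse or poorly folded aptamer holds vesicles more loosely, which tends to raise dissipation. Check the spacer against her original order, match the salt and magnesium, and refold before use. Five minutes at 95 °C is typical, followed by her cooling method.

For the next run, put one of her aliquots, if any survive, beside yours in duplicate chambers. Recovering her number with her sample points to your preparation, while two high readings suggest the surface, although storage may have changed hers. Ask her what she did that never reached the written protocol, too.

Check her spread between preparations before spending long on this, as 20% may fall within it. If a steady offset remains, report your results relative to a pooled reference included in every run.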